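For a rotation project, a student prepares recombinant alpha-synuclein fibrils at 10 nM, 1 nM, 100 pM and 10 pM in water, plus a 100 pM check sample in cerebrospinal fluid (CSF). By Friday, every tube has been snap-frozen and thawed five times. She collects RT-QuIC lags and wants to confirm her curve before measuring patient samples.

Which tubes may have changed? The water standards, especially the weakest, may seed faster after one cycle and more so after five. The CSF check probably changed little, so it could read falsely low.

How should she calibrate? She should dilute single-use concentrate freshly into seed-negative CSF. Since the freezing evidence is limited, she should also compare fresh and cycled series in each diluent.

Will patients then be exactly comparable? No, their values remain approximate. CSF can help or hinder seeding, so she should spike several donors' negative CSF identically, alongside water, to measure its effect.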